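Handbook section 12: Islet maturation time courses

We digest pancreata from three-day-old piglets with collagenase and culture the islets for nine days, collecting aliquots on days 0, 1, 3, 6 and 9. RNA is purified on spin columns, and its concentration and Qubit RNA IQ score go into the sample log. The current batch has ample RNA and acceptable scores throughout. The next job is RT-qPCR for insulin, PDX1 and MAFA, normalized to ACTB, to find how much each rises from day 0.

Presume the day 0 and day 1 RNA is degraded until electrophoresis shows otherwise. Expect an RNA integrity number (RIN) around 2 to 3 at these harvests. Such RNA amplifies late or not at all, yet its IQ can look acceptable.

1. Note acinar contamination at every harvest. Acinar cells are the likely source of RNase and mostly disappear by day 3, so improving RNA quality can pass for rising expression.
2. Run every sample on a Bioanalyzer or TapeStation before making cDNA, because these instruments show fragment sizes directly. If neither is available, use a denaturing gel and require sharp 28S and 18S bands without smearing.
3. Require adequate and similar integrity on all days compared, since unequal damage biases fold changes. Conventionally, RIN of 7 or more is good, 5 to 7 needs caution, and below 5 is poor.
4. Do not rely on IQ alone until you have measured IQ, RIN and ACTB Ct on the same islet samples, ranging from intact to severely degraded. Good samples cannot reveal whether IQ catches bad ones.
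5. Plot raw ACTB Ct against RIN at equal RNA input to check your cutoff. A delay of d cycles means (1 + E)^d times less amplifiable template, where E is fractional primer efficiency. Normalization may not repair this, because transcripts decay unequally.
6. Exclude or recollect failures. If both early harvests fail, make day 3 the baseline, since a damaged baseline distorts every comparison. If they are essential, use short amplicons and label the results exploratory.
7. Report RIN by day and list exclusions so that readers can judge the trend. With IQ alone, write that integrity is unconfirmed.

The evidence against IQ is limited and gives no conversion to RIN. Some early samples may be usable, so test before discarding them.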